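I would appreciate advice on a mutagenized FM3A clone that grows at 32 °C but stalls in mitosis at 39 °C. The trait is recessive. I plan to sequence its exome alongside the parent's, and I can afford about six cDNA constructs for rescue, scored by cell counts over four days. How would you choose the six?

Give stop, frameshift and splice-disrupting variants a place beside missense ones, requiring each to be homozygous and missing from the parent. Searching only for a heat-labile protein can discard the answer, because outright loss of DIAPH3 makes FM3A cells temperature-sensitive. Their sharp rise in multinucleation appears at 39 °C and not at 37 °C, so retain genes that look unnecessary in routine culture.

Choose your six from cell division genes generally, since mutants of one gene can fail at different stages. Run each wild-type cDNA against empty vector at both of your temperatures.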